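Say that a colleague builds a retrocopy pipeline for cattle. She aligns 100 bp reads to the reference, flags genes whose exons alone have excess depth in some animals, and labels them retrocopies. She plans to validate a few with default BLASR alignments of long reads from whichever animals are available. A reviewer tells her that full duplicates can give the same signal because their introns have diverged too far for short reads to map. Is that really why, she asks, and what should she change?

Intron divergence is a possible explanation, but it has not been directly tested. The effect itself has been observed in fish, where copies with introns can show exon-only excess in short reads. That justifies checking the cattle calls, whatever the cause. Her pipeline should treat its flagged genes as candidates and assign structure as follows.

1. She can keep the coverage screen. Each animal's depth is divided by its genome-wide mean, and R is the carrier value over the noncarrier value. Extra copies at a single-copy diploid locus are estimated as 2R − 2, unless noncarrier scaled coverage is below 1, when she should double the carrier's scaled coverage instead. A cutoff of R at least 3 removes simple duplications, at the price of anything with fewer than four extra copies.

2. She should get long reads from animals that supplied the short reads. A different animal might carry a different blend of copy types. Noncarriers belong in the set too, since their genomes can also hold duplicates.

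3. She should use the BLASR alignment to compare intron coverage in carriers and noncarriers for every gene she intends to classify. This is the most important change, as it can expose complete duplicates among her supposed retrocopies.

4. She should add a splice-aware pass with GMAP and look for exons joined directly. Default BLASR can miss a true retrocopy, so her planned validation could discard correct calls. She should expect most ordinary genomic reads to go unmapped in GMAP, and keep the BLASR results beside it.

5. The pipeline should output "intron-containing copies" for carrier excess across introns and exons, "retrocopies" for excess confined to directly joined exons, and "mixture" when intron excess and direct joins occur together. Every unchecked or unresolved candidate should be released as "amplified exons."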